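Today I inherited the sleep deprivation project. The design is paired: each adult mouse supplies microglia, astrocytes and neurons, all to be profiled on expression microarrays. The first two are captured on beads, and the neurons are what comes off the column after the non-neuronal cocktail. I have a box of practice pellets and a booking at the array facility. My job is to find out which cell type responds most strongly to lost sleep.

I notice that two fractions are chosen by a marker, while the third is merely left over. It could be over 90% neurons, or it could hold plenty of endothelium and oligodendrocytes. An array will hybridize their RNA just as readily, and I could mistake shifting carryover for a sleep response.

I'll therefore start with RT-qPCR on the practice pellets, setting Pecam1, Cldn5 and Olig2 against Map2, with Rgs5, Aif1 and Gfap alongside. Persistent endothelium would mean putting 10 µL of CD31 MicroBeads in with the anti-biotin beads. Persistent oligodendrocytes would send me to anti-O4 beads before the cocktail.

Other groups have had uneven results, so I need my own split sample. If CD31 beads widen Ct(Cldn5) − Ct(Map2) by two cycles, that would mean about a quarter of the relative endothelial signal remains.

I also need counts and RNA amounts. Neurons might number hundreds of thousands, or be over tenfold scarcer than either glial fraction. If they require low-input amplification, I'll use it for all three.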